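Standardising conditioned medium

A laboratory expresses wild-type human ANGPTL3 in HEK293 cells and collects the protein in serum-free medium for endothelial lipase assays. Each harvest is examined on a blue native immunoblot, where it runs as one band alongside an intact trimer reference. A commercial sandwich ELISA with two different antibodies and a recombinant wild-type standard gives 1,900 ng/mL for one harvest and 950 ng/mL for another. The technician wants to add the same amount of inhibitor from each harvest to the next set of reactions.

An immunoassay is a fair guide to inhibitor dose when the protein it counts is in the inhibitory form. For ANGPTL3, that condition fails in human serum, which appears to hold more inactive monomer than active trimer. Conventional antibody pairs respond to both, so serum work requires an oligomer-selective sandwich built from a single monoclonal.

Here the protein comes from cultured cells, which secrete mostly trimers, and the native blot confirms that form in each harvest. Total and trimeric concentrations are therefore practically the same, and the commercial ELISA is suitable.

Convert each reading to molarity by dividing ng/mL by 190, since an intact trimer is about 190 kDa. The harvests contain 10 nM and 5 nM trimer. The volume to add equals the desired concentration multiplied by the reaction volume and divided by the stock concentration. For 1 nM in 100 microlitres, use 10 microlitres of the first harvest or 20 microlitres of the second. Equalise the volumes with medium from mock-transfected cells, and use that medium alone for the uninhibited control.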